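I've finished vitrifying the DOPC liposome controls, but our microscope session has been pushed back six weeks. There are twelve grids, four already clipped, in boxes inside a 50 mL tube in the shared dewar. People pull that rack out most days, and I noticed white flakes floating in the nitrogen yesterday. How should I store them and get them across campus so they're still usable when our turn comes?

Keep them under liquid nitrogen, where six weeks is no problem, but move them somewhere quieter. The flakes are almost certainly frost, which can contaminate grids but doesn't mean they have warmed.

1. Check that the box lids are closed, using precooled tools under clean nitrogen. Leave the eight unclipped grids as they are until you know you need them.
2. Keep the tube full of nitrogen and capped, with small vent holes near the top so it stays flooded when lifted. Never seal it, as it can burst.
3. Move it to a rarely opened dewar, or its own canister, and check the level weekly.
4. Transport it in a dry shipper charged the day before, following the maker's instructions. For a short walk, a vented 4 L dewar with the tube submerged also works, if site rules allow. Never take that in a car or ride with it in a lift.
5. On arrival, open the boxes in fresh nitrogen, wearing a mask and drying tools between uses. Keep transfers to a second or two, since grids devitrify above about −135 °C.

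Ask whether the facility can store them now, which solves both problems. If they can also screen one clipped grid in a spare slot, you'll have time to make replacements should you need them.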